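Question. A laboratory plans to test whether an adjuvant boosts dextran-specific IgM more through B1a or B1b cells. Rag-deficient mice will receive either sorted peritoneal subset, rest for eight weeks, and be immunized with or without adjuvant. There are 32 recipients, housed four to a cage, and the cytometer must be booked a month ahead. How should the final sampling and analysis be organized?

Model answer. The design treats an identity assigned at the start as fixed for two months. Transferred populations can switch phenotype or expand unevenly, so the schedule must allow for measuring what they have become.

B1a recipients can come to hold B1b cells as well, for reasons that remain unsettled, while B1b recipients change little. An adjuvant acting on B1b cells could then appear to help both subsets equally. Not every laboratory sees this, so test for it.

Book cytometry for all 32 mice on their final bleed days, spreading the four groups evenly across sessions. Keep each counted lavage separate and paired with its serum. Identify B1 cells without CD5, then divide them by CD5 and calculate absolute B1a and B1b numbers. Inspect these counts before the titers. Then plot specific IgM against each count, marking transfer group and adjuvant, since totals of B cells would conceal the mixture. With eight mice per group, keep the analysis largely descriptive. Because activation may itself lower CD5, also add unimmunized recipients and count splenic antibody-secreting cells.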